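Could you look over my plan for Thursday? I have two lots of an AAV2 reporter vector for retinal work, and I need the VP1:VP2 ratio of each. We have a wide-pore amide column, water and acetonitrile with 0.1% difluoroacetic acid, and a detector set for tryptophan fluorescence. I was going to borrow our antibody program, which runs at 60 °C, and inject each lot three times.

Most people would keep the hot program and trust three peaks with reproducible areas. Set your oven near 25 °C instead. Heat weakens retention in amide-HILIC, so VP1 runs into VP2 and some of its fluorescence is counted there. At 60 °C, your ratio could fall by about half, even reversing which protein looks more abundant, while your triplicates still agree. Use a shallow gradient, allow for later elution, and check that the valley between VP1 and VP2 approaches baseline. If it doesn't, and you have no independent check, report their sum.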